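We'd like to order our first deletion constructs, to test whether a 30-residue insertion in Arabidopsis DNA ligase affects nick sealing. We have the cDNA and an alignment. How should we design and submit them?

I would order wild type, a clean deletion of all 30 residues, a deletion of just the variable interior, a version with that interior replaced by a short glycine and serine linker, and an inactive control with the adenylated lysine changed to alanine. The linker version helps distinguish losing the insertion's function from straining the fold.

Choose the boundaries by checking your alignment against an AlphaFold model and a homologue structure bound to DNA, such as human ligase I if yours is LIG1. Keep conserved flanking residues and avoid cutting into helices or strands. Homologues lacking the insertion are your best guide to the junction. Measure the gap between the retained ends and allow roughly one linker residue per 3 Å, plus one or two for slack.

Look for edge residues that could contact DNA, especially conserved arginines and lysines, and keep them in the interior deletion, since losing one can make the whole insertion look essential. If the full deletion removes one, also order that deletion with the residue restored, and an alanine mutant in the intact protein. An active add-back and an impaired point mutant would implicate that residue. If the boundaries are ambiguous, shorten the deletion from each end separately.

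Confirm which Arabidopsis ligase and isoform your cDNA encodes, and omit any organellar targeting peptide. Use the same start, vector and tag throughout. A pET vector with a cleavable N-terminal His tag is a sensible first choice.

The easiest route is to order the wild type synthesised, codon optimised for E. coli and cloned, with the others made as variants of it. Submit each complete protein or coding sequence with a name giving the deleted residues, and specify the vector, cloning sites, tag frame and stop codon. Translate the vendor's final sequences and align them to wild type before approving. A few micrograms of sequence-verified plasmid is plenty, and usually takes two to four weeks.

If cost matters more, clone your cDNA and make the deletions by inverse PCR with outward-facing primers, then sequence the whole plasmid and express in a Rosetta strain.

Order the nicked substrate at the same time, with a fluorescent label on one strand and a 5′ phosphate at the nick, since it won't seal without that phosphate.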